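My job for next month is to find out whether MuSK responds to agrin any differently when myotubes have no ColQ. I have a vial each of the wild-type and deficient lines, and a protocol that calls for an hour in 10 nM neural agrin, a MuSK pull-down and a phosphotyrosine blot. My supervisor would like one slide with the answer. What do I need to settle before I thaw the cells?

I need to settle what I'm dividing by. The pull-down collects MuSK from the entire cell, but agrin only meets what is exposed. In culture, myotubes without ColQ have a normal total and only about 60% of the usual surface amount. So phospho/total will look normal, and I'd miss that phosphorylation calculated per surface receptor is well above wild type.

That means I need spare dishes of each line, kept away from agrin so that activation can't draw receptor inward. I'll tag the intact cells with membrane-impermeable biotin reagent, lyse, capture with streptavidin, and blot MuSK and LRP4 against transferrin receptor. The input will tell me whether total MuSK matches. If it does, I'll scale everything to wild type and divide phospho/total by surface MuSK to get a per-surface index.

How would I explain a high index? Probably there are fewer receptors, each activated more strongly. But surface LRP4 is roughly doubled in the deficient line and might be what sets phosphorylation, so I'll keep mechanism out of the slide's title.

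I'll expand enough cells for the spares, and the slide will carry the ratio, the surface level and the index.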